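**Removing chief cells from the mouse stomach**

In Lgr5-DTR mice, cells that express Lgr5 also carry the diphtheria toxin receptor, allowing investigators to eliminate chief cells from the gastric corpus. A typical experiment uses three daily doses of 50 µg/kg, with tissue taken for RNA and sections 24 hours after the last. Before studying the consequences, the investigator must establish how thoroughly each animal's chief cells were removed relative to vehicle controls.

Measure removal by immunofluorescence for gastric intrinsic factor (GIF). Count positive cells in vertically sectioned glands from matched regions, then compute the fraction lost as 1 − (GIF+ cells per gland ÷ control mean). Near-complete disappearance from gland bases indicates success.

Lgr5 itself is unreliable here, whether assayed by qPCR or in situ hybridization. Injury appears to induce it in spared gland and isthmus cells, so thorough killing may produce no decrease whatsoever. Because the evidence is slight and laboratories report differing outcomes, follow both markers over time in your own system.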